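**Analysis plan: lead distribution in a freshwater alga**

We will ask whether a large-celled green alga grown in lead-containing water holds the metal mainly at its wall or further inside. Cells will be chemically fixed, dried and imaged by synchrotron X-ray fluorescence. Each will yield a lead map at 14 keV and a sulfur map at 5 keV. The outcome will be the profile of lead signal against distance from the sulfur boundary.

**Acquisition.** Lead will be recorded before sulfur. Fixed, dried HeLa cells can show apparent shrinkage during 5 keV mapping, and we will treat that as a possibility in algae. With sulfur first, wall-bound lead could be assigned to the interior, an error that marker registration would not remove. We adopt this order as feasible and inexpensive, while recognising that its benefit is unproven.

**Preliminary check.** Because the evidence differs among laboratories, we will test our own conditions. Three spare cells will be mapped twice at 5 keV, three will spend equal time at 14 keV, and three neighbours will stay unexposed. We will compare stage photographs from before and after, along with the repeated sulfur boundaries. Contraction confined to exposed cells will prompt shorter scans at the affected energies. Contraction that includes unexposed cells will prompt equilibration on the stage. Either adjustment will be retested.

**Inclusion.** A boundary recorded last can still recede and exaggerate wall association. Every cell will therefore be photographed before and after mapping, and those changing beyond measurement scatter will be omitted from the near-edge analysis.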